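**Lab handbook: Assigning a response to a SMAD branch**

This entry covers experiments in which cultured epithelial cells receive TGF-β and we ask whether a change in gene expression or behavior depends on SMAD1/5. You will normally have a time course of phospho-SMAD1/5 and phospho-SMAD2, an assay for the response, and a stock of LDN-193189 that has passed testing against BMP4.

The stock was tested against BMP4, but your stimulus is TGF-β, whose SMAD1/5 signal partly survives LDN-193189. Inhibited ACVR1 may still offer SMAD1/5 to TGFBR1, although this is unproven.

1. Give 0.125–0.25 µM SB-431542 together with 1 µM LDN-193189, because slight TGFBR1 inhibition clears the surviving signal with little effect on SMAD2.
2. Harvest at the peak, usually around one hour, because later fading resembles inhibition.
3. Blot both phosphoproteins and titrate, because lines differ. Use the least SB-431542 that leaves phospho-SMAD1/5 at baseline and phospho-SMAD2 almost intact.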